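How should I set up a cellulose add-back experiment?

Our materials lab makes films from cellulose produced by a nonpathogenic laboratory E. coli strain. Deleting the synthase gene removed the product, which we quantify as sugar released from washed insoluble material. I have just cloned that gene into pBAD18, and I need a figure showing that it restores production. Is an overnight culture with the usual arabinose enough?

That culture alone could mislead you. With a glycosyltransferase, the trickle of expression from uninduced pBAD18 can be sufficient, and turning it fully on can erase the rescue. Evidence for this comes from a different enzyme, so check your synthase as follows.

1. Give both the deletion strain and its parent either blank vector or your clone, and raise inocula without arabinose.
2. Grow each with none and with 0.2%, ideally adding tenfold dilutions down to 0.0002%. Omit glucose, which shuts down the trickle.
3. Collect by growth phase, since induced cells may lag, and normalize cellulose to cell density.
4. Plot 100 × (C − M)/(W − M) against dose, where C is the add-back and M and W are the dose-matched blank-vector deletion and parent.

The crucial point is zero arabinose, because reliable restoration there is valid complementation. The crucial control is the induced parent with your clone. If it grows or produces worse than with blank vector, a negative at that dose is inconclusive. Use the lowest dose giving near-normal cellulose and growth.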